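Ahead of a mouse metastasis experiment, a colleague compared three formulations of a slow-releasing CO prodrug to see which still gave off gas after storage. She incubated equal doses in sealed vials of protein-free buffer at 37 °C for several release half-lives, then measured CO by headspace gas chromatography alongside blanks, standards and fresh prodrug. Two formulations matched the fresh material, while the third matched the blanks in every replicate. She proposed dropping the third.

Her decision is sound. An unchanged CO reading can mislead when it comes from tissue, where a large, variable endogenous pool can conceal the brief contribution of an effective dose. Her samples were sealed vials of protein-free buffer, which have no such pool and retain the gas as it forms. The reading therefore measures release directly, and the fresh prodrug shows that the assay could detect it. She should subtract the blanks, calculate yields from the standards, drop the third formulation and continue with the other two.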